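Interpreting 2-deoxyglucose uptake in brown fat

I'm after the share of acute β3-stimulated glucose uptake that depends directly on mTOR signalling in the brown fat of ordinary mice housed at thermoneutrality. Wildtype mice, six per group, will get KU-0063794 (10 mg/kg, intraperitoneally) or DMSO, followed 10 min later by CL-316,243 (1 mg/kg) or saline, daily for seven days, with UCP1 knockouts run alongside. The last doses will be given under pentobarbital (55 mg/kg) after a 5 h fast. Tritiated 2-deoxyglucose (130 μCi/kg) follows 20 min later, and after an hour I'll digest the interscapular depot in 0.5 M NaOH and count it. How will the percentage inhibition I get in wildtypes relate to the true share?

Let's put two timescales side by side. Acute signalling changes glucose transport within minutes, while building UCP1, mitochondria and transporters takes hours to days. A single 90-minute experiment leaves little time for remodelling, but we are dosing for seven days. Thermoneutral brown fat starts poorly recruited, and a week of CL-316,243 could raise its UCP1 and uptake capacity roughly severalfold. That recruitment depends substantially on mTORC1, and KU-0063794 inhibits both mTOR complexes just as each agonist dose arrives. Even with incomplete daily coverage, we will probably be comparing differently developed tissues.

How much would that matter? For illustration, suppose the true acute share is 30%, and the agonist-only depot ends up with twice the capacity of the inhibitor-treated one. After subtracting the respective saline baselines, we compare 2 with 0.7 and report 65% inhibition. Even a 1.5-fold capacity gap gives 53%. Dividing by weight or protein cannot undo a change in composition, and the knockouts cannot correct it because recruitment involves much more than UCP1.

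We also have an indirect route. CL-316,243 raises insulin within minutes, well inside our tracer hour, and systemic mTOR inhibition impairs insulin action and can alter blood glucose and tracer availability. This could contribute appreciably even after one dose.

Our percentage will therefore most likely overestimate the direct acute share, combining it with blocked recruitment in tissue that no longer represents ordinary thermoneutral mice. We should give drug-naive mice one dose of inhibitor or vehicle, then one of agonist or saline, keeping the final-day timing. We can then calculate inhibition of the agonist-induced increment, measuring plasma glucose, tracer and insulin, and confirm directness in isolated brown adipocytes.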